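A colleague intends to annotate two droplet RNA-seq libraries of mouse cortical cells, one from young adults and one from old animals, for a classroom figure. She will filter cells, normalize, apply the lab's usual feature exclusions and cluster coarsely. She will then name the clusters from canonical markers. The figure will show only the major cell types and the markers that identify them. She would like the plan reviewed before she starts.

Naming each cluster from several markers that agree is the step that decides whether this figure is right. She should look for Aqp4 with Slc1a3 in astrocytes, Tmem119 with P2ry12 in microglia, and Mbp with Mog in oligodendrocytes. A cluster that strongly expresses two of these sets deserves a look for doublets.

I did consider whether her exclusions need Cmss1 and Cdk8. These genes can be raised across the glia of a single library, and ordinary lists let them through. If she were dividing microglia into finer states, I would have her omit both from the variable features while preserving the counts. I would also ask for replicate libraries before she linked either gene to age.

Her figure, however, stops at major cell identities. Neither gene is among the identifying markers, and a microglial cell gets the same name whether its Cdk8 count is high or low. The extra exclusion would add nothing to what the students see, so I approve the plan as written.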